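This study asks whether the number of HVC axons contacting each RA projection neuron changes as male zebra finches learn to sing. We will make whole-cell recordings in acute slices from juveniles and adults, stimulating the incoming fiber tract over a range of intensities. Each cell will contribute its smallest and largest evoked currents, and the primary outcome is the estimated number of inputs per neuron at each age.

An evoked current reports only axons that remain continuous between the electrode and the cell. HVC and RA lie at similar distances from the midline, but their connecting fibers need not stay in that plane, so straight parasagittal slices can undercount inputs.

We will therefore glue each hemisphere, medial face down, to a ramp of about 26°, dorsal edge downhill, and cut at 300 µm. Because support for this angle is informal, pilot birds will have one hemisphere cut flat. Larger maximal currents with similar single-fiber currents will identify the better plane. If tilting brings no gain, we will check its direction and try nearby angles. Geometry will then be fixed across ages, since unequal axon survival can resemble pruning.

Cells will be held at −70 mV with fast inhibition blocked. Single-fiber amplitudes will come from successes at intensities giving 25–75% failures. A maximum will qualify only if tripling the stimulus adds nothing. Each maximum, divided by the age-matched mean single-fiber current, will be reported as a lower bound on input number, assuming linear summation.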